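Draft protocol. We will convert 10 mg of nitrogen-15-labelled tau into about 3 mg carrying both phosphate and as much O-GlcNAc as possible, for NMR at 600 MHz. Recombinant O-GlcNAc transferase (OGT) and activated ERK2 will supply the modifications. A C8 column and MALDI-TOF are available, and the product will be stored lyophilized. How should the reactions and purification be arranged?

Comments. One of these reactions stops well short of completion, so the sample's quality depends on sorting its products afterwards. Sorting by a slight difference works best when molecules are otherwise alike. A treatment that makes them vary in a second way can spread each class across its neighbours.

Here the slight difference is the sugar's effect on retention, and ERK2's mixture of phosphoforms probably obscures it. Starting with the kinase would leave your NMR sample with only the occupancy of the crude OGT reaction.

C8 enriches glycosylated tau before phosphorylation, but not detectably afterwards. Prior phosphorylation improves glycosylation only about 1.4-fold, while ERK2 adds roughly 17–19 phosphates with or without sugar. Use this order:

1. Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.
2. Heat at 75°C for 15 minutes, centrifuge, and collect narrow C8 fractions over 20–40% acetonitrile in 0.1% TFA.
3. Pool the richest fractions by MALDI-TOF, counting 203 Da per sugar above unmodified, identically labelled tau.
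4. Lyophilize the rest, desalt into ammonium bicarbonate, lyophilize again, and repeat glycosylation and fractionation.
5. Combine and desalt the enriched pools, then phosphorylate at 100 µM with ERK2 and Mg-ATP for five hours at 37°C.
6. Heat, centrifuge, desalt and lyophilize, keeping all the tau.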